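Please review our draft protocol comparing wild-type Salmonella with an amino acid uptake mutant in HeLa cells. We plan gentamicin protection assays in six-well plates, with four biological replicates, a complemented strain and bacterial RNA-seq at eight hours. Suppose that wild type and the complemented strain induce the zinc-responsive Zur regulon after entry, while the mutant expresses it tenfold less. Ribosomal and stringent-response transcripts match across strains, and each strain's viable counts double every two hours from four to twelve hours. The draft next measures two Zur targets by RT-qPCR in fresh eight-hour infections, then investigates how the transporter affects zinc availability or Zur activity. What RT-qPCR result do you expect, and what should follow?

We start with what the signal means. Zur represses its targets when zinc is plentiful, so the mutant either experiences more available zinc or keeps Zur active for another reason. Before pursuing that, we should ask whether it simply needs less zinc. An amino acid uptake mutant might stall inside the cell, stop diluting the zinc it brought in, and never trigger the regulon.

The counts argue strongly against that. Every strain doubles every two hours, giving fourfold growth between four and eight hours and sixteenfold by twelve, so they dilute their stores at the same rate on both sides of our sampling time. Viable counts can conceal a different balance of division and death, but the matching ribosomal and stringent-response transcripts give us no sign of slower growth or starvation. A difference in invasion would change the number of bacteria sampled, which normalisation to bacterial transcripts accounts for.

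Could the sequencing itself mislead us? Bacterial reads are scarce in infected HeLa cells, and individual genes can be noisy. But sampling noise is very unlikely to shift a whole regulon tenfold in a comparison with four biological replicates. Restoration by complementation also makes a secondary mutation or polar effect unlikely. The link could still be indirect, through zinc binding by the amino acid or a change in the compartment the bacteria occupy, but those are possible answers to the question the draft already asks.

We therefore expect both targets to be about tenfold lower in the mutant, or roughly 3.3 cycles later after normalisation to a stable bacterial reference, with the complemented strain near wild type. There is little risk that we are chasing a growth artefact. We should run the RT-qPCR as drafted and, if it agrees, proceed to how the transporter affects zinc availability or Zur activity.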